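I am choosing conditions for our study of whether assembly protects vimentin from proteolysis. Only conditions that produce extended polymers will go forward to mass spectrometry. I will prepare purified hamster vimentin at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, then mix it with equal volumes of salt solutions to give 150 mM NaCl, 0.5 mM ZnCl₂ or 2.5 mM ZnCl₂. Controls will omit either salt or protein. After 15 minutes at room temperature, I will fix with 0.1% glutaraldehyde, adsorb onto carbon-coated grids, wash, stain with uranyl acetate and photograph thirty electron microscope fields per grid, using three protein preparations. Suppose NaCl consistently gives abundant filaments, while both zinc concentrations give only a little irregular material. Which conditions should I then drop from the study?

Abundant filaments in NaCl would show that your protein can assemble and that your fixation and staining preserve ordinary filaments. Three preparations make a bad batch unlikely, and thirty fields are plenty for anything spread evenly over the carbon. What troubles me about the zinc grids is how little they would contain. Every reaction has 5 µM vimentin, roughly 0.27 mg/mL. If zinc turned that into small irregular aggregates, I would expect to see a great deal of them. Where is the rest of the protein?

It might remain as small soluble species, which are hard to see and would resemble your no-salt control. But a grid shows only what sticks to carbon and stays through washing. Vimentin is negatively charged, and divalent cations can both promote its assembly and draw filaments together. With zinc in at least a hundredfold molar excess, thick bundles or networks are plausible. These could settle in the tube, wash off the grid or collect in a few masses that thirty fields would miss. Glutaraldehyde would hold them together without ensuring that they reached the film, and good recovery of separate NaCl filaments says little about recovery of bundles.

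In that case you would photograph only the scraps left behind, reproducibly in all three preparations, and discard conditions rich in extended polymers. Such tightly packed material might even be the most resistant to proteolysis. Sedimentation alone would not resolve this, because amorphous precipitate pellets too. You need to see its shape without first requiring it to adsorb.

I cannot tell from these grids whether zinc makes polymers, so I would drop nothing yet. Keep NaCl, and examine gently resuspended, unfixed, unwashed reactions by phase contrast or differential interference contrast microscopy. Alongside that, compare pellet and supernatant on a gel to locate the protein. Keep a zinc condition if it contains substantial fibrous material, and drop it if the protein is mostly soluble or in shapeless clumps.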